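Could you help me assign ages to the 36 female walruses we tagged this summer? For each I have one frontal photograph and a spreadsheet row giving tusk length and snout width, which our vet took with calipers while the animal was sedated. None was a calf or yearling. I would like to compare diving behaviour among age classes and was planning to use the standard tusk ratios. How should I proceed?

Your plan is sound. Divide each tusk length by the snout width in your spreadsheet. The classes begin at 0.10 for age two, 0.27 for three, 0.45 for four to five, 0.65 for six to nine, 0.94 for ten to fifteen, and 1.27 for over fifteen. Give each female the highest class whose threshold she reaches.

These ratios do tend to give ages that are too young when the lengths are read off a single photograph. A tusk leaning out of the picture plane appears shortened, even in a good-looking pose, and you would then search video for the squarest view or fall back on broad classes. Your lengths came from calipers on the animal, so camera angle never entered them. You need no extra images and no allowance for that bias.

Go ahead with the diving comparison, giving the number of animals in each class. Describe the ages as estimates, because tusk growth varies and neighbouring classes overlap, notably the four-to-five and six-to-nine groups.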